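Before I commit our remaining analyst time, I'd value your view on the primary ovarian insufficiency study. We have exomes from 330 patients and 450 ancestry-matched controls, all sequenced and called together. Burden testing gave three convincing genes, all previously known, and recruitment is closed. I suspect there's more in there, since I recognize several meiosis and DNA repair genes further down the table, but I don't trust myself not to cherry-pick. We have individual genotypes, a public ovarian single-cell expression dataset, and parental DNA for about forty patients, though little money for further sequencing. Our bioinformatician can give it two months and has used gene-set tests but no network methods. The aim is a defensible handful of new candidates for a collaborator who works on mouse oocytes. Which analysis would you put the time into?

I'd put the time into prespecified gene-set burden tests, then rank genes within the sets that hold up. That tests your hunch directly, using methods your bioinformatician knows.

- In the first two weeks, fix five to ten sets and your ranking rules. Since you've seen the table, have someone who hasn't draw them from external meiosis and repair annotations and the expression data. Check that the dataset includes fetal germ cells, because adult ovary misses early meiotic prophase.
- Over the next three, test loss-of-function and damaging missense burden below 0.1% frequency, plus a biallelic model below 1%. Exclude established POI genes, including your three, so that any signal is new. Adjust for ancestry and exome-wide rare-variant count, permute labels for correction, and use synonymous variants as a negative control.
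- Spend the remainder ranking genes by genetic evidence and oocyte expression, then Sanger sequence the best variants in patients and available parents. This cheaply establishes phase or suggests de novo origin. Paternal inheritance doesn't count against a candidate.

Send about five genes with clear mouse orthologs, checking MGI and IMPC for existing fertility phenotypes.

If no set is enriched, fall back on individual biallelic loss-of-function genotypes, labeled as exploratory. Network propagation is better for finding unsuspected pathways, so I'd use HotNet2 as a secondary analysis to pick connected genes from your near misses. Fix its input in advance: -log p as heat for genes at FDR below 0.5, or the top 20 if fewer pass, and zero for the rest. Stricter cutoffs return only what you know, while much longer lists admit false positives. Judge each resulting gene on its own variants.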